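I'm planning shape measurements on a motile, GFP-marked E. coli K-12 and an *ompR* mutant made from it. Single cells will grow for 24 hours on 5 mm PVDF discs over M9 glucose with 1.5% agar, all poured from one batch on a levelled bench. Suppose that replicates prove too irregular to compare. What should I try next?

Best answer: Uneven plates are the usual suspect, but one batch poured level leaves little room for that.

Ask where your mechanical control actually acts. You have a firm base with something else laid over it, and firmness only restricts what is in contact with it. Anything free to wander above will add its own variation, however uniform the base.

In your dishes, the wanderers are flagellated cells on the PVDF. Hard agar doesn't stop them there, and their movement distorts each colony differently, which could mask an *ompR* effect.

So delete *fliC* in the parent, and remake the mutant in that background, ideally before you start. It's tempting to knock out the phase-variable genes *flu* and *fimA* as sources of noise, but ΔfliC colonies are reproducible and axially symmetric with both present. Whether drying or another membrane would do instead is untested. Check for circular outlines at 24 hours, overlay independent replicates, and compare the mutant's slopes with those of the ΔfliC parent.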